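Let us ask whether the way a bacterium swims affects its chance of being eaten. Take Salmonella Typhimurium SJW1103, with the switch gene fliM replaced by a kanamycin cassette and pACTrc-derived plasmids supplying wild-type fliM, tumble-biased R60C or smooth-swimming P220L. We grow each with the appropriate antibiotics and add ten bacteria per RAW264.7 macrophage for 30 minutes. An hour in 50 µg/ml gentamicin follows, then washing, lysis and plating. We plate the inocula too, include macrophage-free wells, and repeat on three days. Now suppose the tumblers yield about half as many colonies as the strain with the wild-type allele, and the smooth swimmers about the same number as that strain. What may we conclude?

If I imagine this result misleading me, I need something that halves the tumblers' recovery without halving their uptake, and that escapes both the inoculum counts and the macrophage-free wells. Those already cover unequal doses and survival of free bacteria in gentamicin.

My first thought is the construction. The cassette could affect downstream flagellar genes, and plasmid expression may supply an unnatural amount of FliM. But the reference strain has the same cassette, vector and promoter, so those effects are shared. R60C would need an additional defect of its own, such as assembling far fewer flagella. That is not especially likely for an allele that alters switching bias, and a look at the swimming cells would confirm the expected behaviour.

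Next I consider what happens after entry, which neither control sees. Tumblers might be killed faster, or might kill more of their hosts and so be exposed to gentamicin. That would require an extra loss of half the internalised bacteria within about 90 minutes. These strains differ by one residue in a motor switch protein and make the same flagellin, so I see little reason to expect it.

Finally, tumblers spread more slowly and spend less time swimming along surfaces, so they may simply meet fewer macrophages. That could explain much of the difference, but it is one way in which swimming affects the chance of being eaten, so it limits only the mechanism I can claim.

I would conclude that swimming pattern does affect uptake under these conditions: a tumbling bias roughly halves it, while smooth swimming gives no detectable gain over the wild-type allele. That is reasonable, since wild-type cells already spend most of their time running. The counts do not distinguish fewer encounters from less entry per encounter. Centrifuging the bacteria onto the cells, or filming contacts, would address that.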